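Can something win on a score without deserving to? Biologists label single cells by whichever set of marker genes scores highest. But highly expressed markers get poorly matched controls, giving each set its own offset, so one label can win whatever the cell is.

In brain imaging, smoothing confined by anatomical boundaries averages fewer points than ordinary smoothing. If the accuracy score penalises averaging, it can win just by doing less. Both scores have a second ingredient that gets mistaken for the first.

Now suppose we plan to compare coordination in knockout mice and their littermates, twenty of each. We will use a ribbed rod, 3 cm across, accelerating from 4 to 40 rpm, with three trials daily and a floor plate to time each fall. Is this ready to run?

Our number can also be earned in two ways, and whichever group excels at the unintended one gets undue credit. A mouse can grasp those ribs and ride round. Those seconds are our offset, and knockouts that simply let go sooner will look clumsy.

Unlike an offset, though, holding on may be a real phenotype, which stopping at the first passive rotation would erase. So amend the plan. Note that first full revolution, keep timing until the fall or 300 seconds, and count every rotation. Then see where the genotypes diverge. Shorter walking time fits impaired coordination. Similar walking time, with earlier falls and fewer rotations, suggests less ability or motivation to hold on.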